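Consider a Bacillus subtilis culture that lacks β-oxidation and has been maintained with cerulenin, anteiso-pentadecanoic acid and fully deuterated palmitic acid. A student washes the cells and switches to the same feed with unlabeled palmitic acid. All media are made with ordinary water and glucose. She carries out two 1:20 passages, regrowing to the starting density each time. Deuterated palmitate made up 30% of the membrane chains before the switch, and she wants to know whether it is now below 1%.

This is a straightforward dilution problem. After n passages at dilution factor D, each regrown to the same density, the inherited fraction of the membrane is D^(-n). Two 1:20 passages give 1/400. Multiplying by the starting abundance of 30% gives about 0.075%, which is more than tenfold below her limit.

The same arithmetic can mislead when the molecules being cleared are ones that the cell can make. Cerulenin may not stop synthesis immediately or completely, so native fatty acids could be replenished while growth dilutes them. Their removal can take several more passages than predicted and has to be followed by GC/MS.

Here, however, the molecule being cleared came from a bottle. Cells growing on ordinary water and glucose cannot make fully deuterated palmitate, however much synthesis escapes the inhibitor, and washing removed the external supply. The only labeled chains left are inherited ones, which are exactly what the formula counts. The student can report a calculated carryover of about 0.075% and use the culture without further passages.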